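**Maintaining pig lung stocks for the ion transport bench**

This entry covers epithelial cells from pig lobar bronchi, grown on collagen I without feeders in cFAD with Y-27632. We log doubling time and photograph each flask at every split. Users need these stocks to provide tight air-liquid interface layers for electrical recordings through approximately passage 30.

1. Expand at 2% O₂ from isolation onward. Stocks kept at 21% look just as good in our logs, but their late-passage layers nearly always detach, regardless of the oxygen supplied afterward.
2. Transfer to ambient oxygen for differentiation and continue adding Y-27632. Together, these give the most dependable layers from low-oxygen stocks.
3. Release a stock only after inserts at the requested passage remain attached and tight at three weeks. Early confluence does not predict survival, and these settings have had little independent checking.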